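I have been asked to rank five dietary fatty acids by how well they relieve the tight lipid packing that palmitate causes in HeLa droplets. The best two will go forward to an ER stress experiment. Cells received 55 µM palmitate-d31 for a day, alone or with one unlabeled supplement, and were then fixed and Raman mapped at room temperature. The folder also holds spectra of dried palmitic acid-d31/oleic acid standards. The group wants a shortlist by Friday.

Every rescue will be judged against the palmitate-only droplets, so my scale has to describe those first. I expect them to be ordered, with a narrow C–D band at low wavenumber. The fatty acid standards can miss that shape at every ratio, probably because they mix incompletely. Keeping just the liquid, oleic-rich ones would leave me without an ordered reference. A fit would still return numbers, and I would rank everything against a faulty baseline.

I need DPPC-d62 mixed with unlabeled DOPC. Although droplets are mostly neutral lipid, these phospholipids cover nearly the whole cellular range, and my controls should resemble almost pure DPPC-d62.

1. I will mix them in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in steps of 0.5, dry spots on calcium fluoride, and measure about ten positions each at room temperature.
2. I will check that positions agree and that the series overlays both control and supplemented droplets, taking tolerances from replicates.
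3. After cropping to 2000–2300 cm⁻¹, removing the slope and normalizing, I will regress intensity on x at each wavenumber. Piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8 give me y(x).
4. I will mask weak pixels and fit the rest by least squares to αy(x) + βb + γν + δ, with b the measured background, ν the wavenumber, and α and β nonnegative.
5. I will inspect residuals at x = 0. Droplets peaking below pure DPPC-d62 get reported as out of range, since the fit probably overstates their disorder and so understates rescue.

Then I can rank supplements by droplet x across replicate dishes, treating it only as an order index. Disorder levels off at high x, so candidates at 6 and 8 should go on Friday's list as a tie.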